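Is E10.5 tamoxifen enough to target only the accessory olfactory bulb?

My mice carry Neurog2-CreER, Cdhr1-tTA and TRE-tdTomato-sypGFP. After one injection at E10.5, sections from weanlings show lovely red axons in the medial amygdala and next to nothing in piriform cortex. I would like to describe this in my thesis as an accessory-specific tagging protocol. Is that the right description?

Best answer: TRE-tdTomato-sypGFP barely shows main bulb mitral axons even when the driver captures those cells. A mixed early population therefore looks accessory-specific, however many mice you section.

Try your reporter with tamoxifen at E12.5, when mitral tagging peaks. If piriform cortex still looks empty, its emptiness at E10.5 is uninformative. Then repeat E10.5 with ROSA26-TRE-mGFP, using identical drivers and dose. Expect main projections too, and confirm that they come from labeled mitral cells. Meanwhile, write that this reporter revealed accessory projections and that other populations may also be tagged.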